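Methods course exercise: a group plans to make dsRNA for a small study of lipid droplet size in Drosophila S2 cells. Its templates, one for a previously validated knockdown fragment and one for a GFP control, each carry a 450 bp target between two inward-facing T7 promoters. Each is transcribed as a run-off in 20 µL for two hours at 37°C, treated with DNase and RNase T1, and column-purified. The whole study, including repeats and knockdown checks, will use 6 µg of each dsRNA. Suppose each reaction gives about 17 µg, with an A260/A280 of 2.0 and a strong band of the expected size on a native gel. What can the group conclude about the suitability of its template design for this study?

The study needs 6 µg of each dsRNA, and one reaction gives about 17 µg, nearly three times as much. That may look modest beside what an optimised transcription can deliver, but the requirement already includes repeats and knockdown checks, so a higher yield would buy the group very little.

I wonder first about the inward-facing promoters. Run-off transcription is simplest with polymerases travelling one way, whereas here they can meet on the same template, and the two strands may be made unequally. Either effect could reduce the amount of duplex. However, the 17 µg was measured after digestion and purification, so those losses have already been paid. Separate templates for each strand would add work without meeting any unmet need.

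Could the absorbance be counting something other than duplex? A ratio of 2.0 cannot distinguish double-stranded RNA from single strands or free nucleotides. But DNase removes the template, RNase T1 cuts unpaired RNA after guanosines while largely sparing duplex, and the column should remove most small fragments. A strong native band of the expected size then supports intact duplex as the main product. Nearly two thirds of the measured material would have to be something else before supply ran short, and the choice of absorbance conversion factor cannot make that much difference.

The ends may be slightly ragged or carry triphosphates, which would concern me in mammalian cells, where long dsRNA provokes interferon responses. S2 cells lack that system, and they take up and dice duplexes of this length readily. Off-target silencing depends on the sequence chosen rather than the promoter arrangement, and the group has a validated fragment and a length-matched GFP control.

I conclude that the template design is suitable for this study, and I would use both preparations as planned, with no redesign. I am confident that they provide enough dsRNA of appropriate quality. Effective depletion in these particular cells remains an expectation, which the knockdown checks already budgeted will test before any change in droplet size is interpreted.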